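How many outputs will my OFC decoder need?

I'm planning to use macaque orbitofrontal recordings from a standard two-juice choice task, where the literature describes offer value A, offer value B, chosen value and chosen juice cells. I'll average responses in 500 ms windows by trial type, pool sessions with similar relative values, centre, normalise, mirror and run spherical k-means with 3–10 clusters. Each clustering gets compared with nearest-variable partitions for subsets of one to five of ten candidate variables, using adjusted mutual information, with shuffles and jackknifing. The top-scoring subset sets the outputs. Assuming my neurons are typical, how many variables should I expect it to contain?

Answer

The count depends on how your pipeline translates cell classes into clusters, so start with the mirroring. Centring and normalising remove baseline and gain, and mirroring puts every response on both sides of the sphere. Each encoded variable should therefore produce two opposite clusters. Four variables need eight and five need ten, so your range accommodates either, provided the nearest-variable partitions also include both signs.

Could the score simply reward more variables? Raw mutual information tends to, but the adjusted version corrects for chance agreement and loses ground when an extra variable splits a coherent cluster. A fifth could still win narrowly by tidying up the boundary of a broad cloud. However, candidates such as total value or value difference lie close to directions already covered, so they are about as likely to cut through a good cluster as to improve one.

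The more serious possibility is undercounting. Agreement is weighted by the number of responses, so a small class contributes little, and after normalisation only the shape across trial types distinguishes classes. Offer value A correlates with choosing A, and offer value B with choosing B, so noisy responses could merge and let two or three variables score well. Does your preprocessing keep them apart? Standard offers run from mostly A to mostly B, so once sign is discarded, both offer values and chosen juice lie near one axis. Only chosen value, high at both ends, points somewhere clearly different. Noise and pooled sessions blur the finer divisions further. K-means and nearest-variable assignment can agree well on two broad families while disagreeing within them, so adding a real variable can lower the score.

I would expect about two variables at around four clusters, even if all four are encoded, although the exact count depends on your offers. Treat that peak as conservative. Use the score to rank subsets of each size, and set the number of outputs separately, keeping the four described variables and cross-checking them by regression.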